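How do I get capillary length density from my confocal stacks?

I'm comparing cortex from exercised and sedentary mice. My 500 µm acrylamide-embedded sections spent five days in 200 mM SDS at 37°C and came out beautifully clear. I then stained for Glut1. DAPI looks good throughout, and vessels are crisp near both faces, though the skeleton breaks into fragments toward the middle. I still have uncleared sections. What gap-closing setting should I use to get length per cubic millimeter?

Check the labeling before closing any gaps. Software cannot measure vessels that never stained, and five days of SDS may be why yours are missing. Under your conditions, antibodies work best after one or two days of clearing and lose reach by day three, probably as epitopes are damaged. Clear tissue, good DAPI and crisp surfaces don't rule that out. The evidence is limited and other labs report mixed outcomes, so try it on your spares.

1. Take 500 µm sections from three mice. The baseline is 48 hours in 4% paraformaldehyde (PFA) at 4°C, followed by embedding in 4% acrylamide. Leave PFA out of the gel and skip glycine, since both hurt Glut1.
2. Give matched sections one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. Change nothing else.
3. Wash for a day in PBS with 0.2% Triton X-100, then warm to 50°C in that buffer for an hour. Don't boil in citrate.
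4. Apply 5 µg/mL antibody, ideally directly conjugated, at room temperature. Stop at 18–24 hours, because long incubations hide penetration differences.
5. Acquire full stacks with identical settings. Mask the vessels in each plane and subtract the mean outside the mask from the mean inside.
6. Plot that difference against depth and see where it halves from its maximum. Pick the clearing time that pushes this point deepest while keeping vessels bright. Brightness matters because damaged tissue captures less antibody, which can imitate good penetration.
7. Process both groups on that schedule, stain for three days, and confirm continuous vessels at the center.

Now skeletonize and divide total length by the analyzed volume. Your present stacks would probably underestimate density, and you can't assume the error is equal in both groups.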